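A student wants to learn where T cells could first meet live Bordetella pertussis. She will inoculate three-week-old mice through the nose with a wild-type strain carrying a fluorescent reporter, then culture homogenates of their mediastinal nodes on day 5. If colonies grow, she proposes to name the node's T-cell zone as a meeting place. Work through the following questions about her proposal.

Question 1. Would a hundred colonies per mouse put live bacteria in the T-cell zone?

No. Some strains with active pertussis toxin give that many at this stage while sections reveal bacteria only on the capsule or in the tissue around it. A strain whose pertussis toxin is inactive, but whose adenylate cyclase toxin works, also grows from nodes and is plentiful inside them. A positive plate fits either arrangement.

Question 2. What should she do to tell them apart?

She should take separate, matched nodes for culture and microscopy on the same day, and confirm that the colonies still fluoresce. One serviceable preparation is 4% paraformaldehyde followed by 30% sucrose, each for 24 hours at 4°C. She then cuts 10 µm longitudinal cryosections at several depths and stains with anti-B220, anti-CD3 and DAPI, remembering that these do not specifically label capsule or lymphatics. She tiles whole sections at 40× and keeps separate counts for T-cell zones, B-cell zones, the capsule with the layer just below it, and surrounding tissue.

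To see whether attached tissue raises her colony numbers, she can trim and rinse nodes from about three infected mice, leaving the capsule whole, and plate nodes, trimmings and rinse separately. A large share in the trimmings and rinse makes routine trimming worth trying, with each fraction reported. Colonies that stay with the node could still be capsular.

Question 3. When can she believe an empty T-cell zone?

She should calculate expected sightings as colonies per node × fraction of node volume imaged. If a node held 100 viable bacteria inside and she imaged 1%, she would expect one, and could easily see none. Imaging 10% would raise that to ten. If such sampling finds bacteria only at the margins, she should call them mainly peripheral. She should name the T-cell zone as a candidate meeting place only if she sees intact bacteria there.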